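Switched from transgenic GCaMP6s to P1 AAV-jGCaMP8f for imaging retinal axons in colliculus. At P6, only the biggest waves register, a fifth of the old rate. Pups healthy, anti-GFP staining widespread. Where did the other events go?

The missing waves are most likely still happening, below your detection threshold. Five days is little time for AAV to fill distant axons with indicator, and anti-GFP staining reveals amounts far too low for live imaging. Also, jGCaMP8f decays in tens of milliseconds, so it builds up much less signal over a burst than GCaMP6s. Both effects leave only the biggest waves visible.

You changed indicator and delivery together, so weak expression needs confirming. I'd work through it in this order:

1. Reanalyse the movies you have. Use larger regions, average into bins of about 200 ms, and retune the threshold and minimum duration. If extra events appear and propagate, while time-shuffled data show none, detection is the problem. Plot wave rate against baseline brightness and noise too, to see whether dimmer pups look quieter. If you acquired at only a few hertz with a scanner, try 20 to 30 Hz and bin afterwards.

2. Check native fluorescence. Compare unstained retina and colliculus with a P6 transgenic at identical settings, and count labelled ganglion cells. Broadly spread axons can disguise sparse transduction.

3. Rule out injection damage. A healthy pup can still have an injured retina that makes fewer waves, so look for a small eye, cloudy lens or detachment. The cleanest test is to inject one eye of a few GCaMP6s pups at P1 with a matched dose of a red reporter AAV, then compare colliculi at P6. Fewer waves opposite the injected eye would call for a finer pipette and a smaller, slower injection.

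4. Check recording conditions if those transgenics are quiet on both sides. Cooling and residual isoflurane suppress waves, so keep pups warm and allow about an hour of recovery.

For baseline wave rates at P6 or earlier, I'd go back to the transgenic, since having enough indicator in the axons matters more than having the newest one. If you need virus, use jGCaMP8s, inject at P0, and image at P7 or P8 if your question allows. That gives you a more sensitive indicator and longer expression while staying within the cholinergic wave period. Treat viral rates as lower bounds until you've checked them against transgenics of the same age. Either way, avoid pooling wave rates across indicators.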